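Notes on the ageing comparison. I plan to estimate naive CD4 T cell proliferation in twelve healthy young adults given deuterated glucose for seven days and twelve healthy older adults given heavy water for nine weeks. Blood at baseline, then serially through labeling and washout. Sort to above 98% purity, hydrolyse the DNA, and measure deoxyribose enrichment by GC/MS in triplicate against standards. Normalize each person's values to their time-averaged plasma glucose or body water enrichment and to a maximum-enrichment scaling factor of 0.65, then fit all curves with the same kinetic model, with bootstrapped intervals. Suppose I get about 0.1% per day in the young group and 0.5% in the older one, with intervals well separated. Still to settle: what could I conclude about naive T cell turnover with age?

Age and labelling method are completely confounded, so any difference between methods will appear as an age effect. Biochemical effects of the labels are an unlikely source of a fivefold gap, since both report new deoxyribose synthesis and neither should appreciably alter division at tracer doses. The unequal labelling periods could matter, but shorter labelling tends to give higher estimates when a population contains fast-turning cells, which works against the observed difference.

The normalisation is much more serious. A factor of about 0.65 belongs to deuterated glucose, where it accounts for dilution of labelled precursor inside the cell. Heavy water contributes deuterium at several positions in deoxyribose, so fully replaced DNA reaches roughly 3.5 to 5 times the body water enrichment. Using 0.65 for both groups therefore inflates the older group's fraction of new DNA roughly five- to eightfold. Because naive cells label slowly, the inflated values would still lie below 100% and fit plausibly. Sort purity, standards and bootstrapping would not expose the error.

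Rescaling 0.5% per day by 0.65/3.5 or 0.65/5 gives roughly 0.09% or 0.07%, close to the young group's 0.1%. The supposed result therefore does not show faster turnover with age, since the scaling error alone can explain it, and similar turnover is the likeliest reading. The heavy water curves should be refitted with their own factor, ideally measured from each person's plateau enrichment in granulocytes or monocytes. Resolving any smaller age effect requires the same label and duration in both groups.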